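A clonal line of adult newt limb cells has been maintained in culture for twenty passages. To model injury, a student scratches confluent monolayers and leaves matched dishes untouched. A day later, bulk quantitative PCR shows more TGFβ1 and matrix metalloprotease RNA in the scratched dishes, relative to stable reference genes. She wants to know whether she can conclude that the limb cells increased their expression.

Start from what enters the tube. A target's measured quantity is T = R + E, where R comes from erythrocytes and E from everything else. In an adult newt blastema, R can grow simply because nucleated red cells, which carry growth factor and metalloprotease transcripts, accumulate in vessels. T can then rise while E stays constant.

To estimate R, let G be the sample's adult globin RNA and k the target-to-globin ratio in purified erythrocytes, all in linear units. If local and circulating red cells are alike, R ≈ kG, so their share is approximately k ÷ (T/G). This estimate is unvalidated, and laboratories have had mixed results on the blood contribution. Anyone using it on limbs should check it against in situ hybridization.

Here the RNA comes from a long-passaged clonal culture with no blood supply. There are no erythrocytes in either set of dishes, so R = 0 and T = E. The student can calculate normalized fold changes in the ordinary way and conclude that scratching raised these transcripts in the limb cells.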